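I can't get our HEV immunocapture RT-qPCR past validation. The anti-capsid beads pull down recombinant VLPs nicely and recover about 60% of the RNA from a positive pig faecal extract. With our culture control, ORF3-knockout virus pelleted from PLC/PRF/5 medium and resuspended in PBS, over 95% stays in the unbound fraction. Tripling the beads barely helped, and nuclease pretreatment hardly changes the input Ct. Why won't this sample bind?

My best bet is that your control is quasi-enveloped. PLC/PRF/5 cells can release plenty of membrane-wrapped HEV even without ORF3, and pelleting leaves that membrane on, hiding the capsid from your antibody. Your VLPs and faecal virus are naked, so they bind and show that the beads work.

Strip an aliquot with 1% sodium deoxycholate for 2 hours at 37°C, then reduce the detergent using a 50 kDa ultrafiltration unit, keeping the retained virus.

If that doesn't restore binding, I'd consider these:

- Membranes are enclosing unpackaged viral RNA shed by damaged cells. Detergent won't make this capturable.
- Transfection material has carried over, if this was a transfection harvest. Lipid-complexed RNA or DNA resists nuclease, so you would need thoroughly washed cells and a later harvest.
- Secreted ORF2 protein is occupying the antibody. A sucrose cushion reduces this, although pelleting should already have removed most of it, and extra beads should have helped.

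To separate these in one run, test capture and RNase sensitivity on stripped and mock-treated material. Treat the faecal extract identically, and inactivate the RNase as you extract. Include a no-RT reaction and a culture aliquot spiked with excess faecal virus.

If the RNA stays nuclease-resistant and now binds, the capsids were masked. If detergent makes it sensitive, it was lipid-protected and not properly encapsidated. A similar Ct without RT means DNA carryover, while poor spike recovery points to competition.

For validation, I'd use the stripped stock if it binds. Otherwise, switch to clarified, detergent-treated cell lysate, or use aliquots of your faecal extract. If the assay is intended for serum or culture supernatant, validate a detergent step for those samples too, because that virus is quasi-enveloped.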